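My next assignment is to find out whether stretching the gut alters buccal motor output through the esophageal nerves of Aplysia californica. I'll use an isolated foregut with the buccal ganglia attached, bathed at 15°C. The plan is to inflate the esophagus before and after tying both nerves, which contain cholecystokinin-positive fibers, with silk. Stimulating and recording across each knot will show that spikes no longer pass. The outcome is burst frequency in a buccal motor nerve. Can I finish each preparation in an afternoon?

What matters most is that each knot stops conduction, and the recording already in the plan tells me that on the spot.

A tie on this nerve calls for a long wait when the aim is to locate cell bodies from a change in cholecystokinin staining. Then the animal has to live for three days, and the sign to look for is fading on the ganglion side. My outcome, though, is burst frequency. Nothing I conclude depends on peptide staining, and a tight knot interrupts impulses at once, so the ordinary same-day comparison is right.

1. I'll anesthetize with 333 mM MgCl2 at about half the body weight and remove the foregut and buccal ganglia, keeping both esophageal nerves intact.
2. I'll pin the preparation in artificial seawater at 15°C and lay a loose loop of 6-0 silk around each nerve, so that tying later disturbs little.
3. I'll place a balloon in the esophagus, position the electrodes, and wash out the magnesium until activity is steady.
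4. I'll stimulate each esophageal nerve on the gut side of its loop and record the evoked spikes on the ganglion side.
5. I'll record motor bursts at rest and during several inflations of a fixed volume, allowing recovery between them.
6. I'll tighten both loops and repeat the stimulation, as planned, to see the evoked spikes disappear.
7. Once any firing provoked by the tying has settled, I'll repeat the inflations with the same volume and spacing.
8. For each animal, I'll subtract resting burst frequency from the frequency during inflation, and compare that response before and after tying.

If the response disappears with conduction blocked, I'll conclude that it depends on signals carried by these nerves. I'll book one afternoon on the rig per preparation.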